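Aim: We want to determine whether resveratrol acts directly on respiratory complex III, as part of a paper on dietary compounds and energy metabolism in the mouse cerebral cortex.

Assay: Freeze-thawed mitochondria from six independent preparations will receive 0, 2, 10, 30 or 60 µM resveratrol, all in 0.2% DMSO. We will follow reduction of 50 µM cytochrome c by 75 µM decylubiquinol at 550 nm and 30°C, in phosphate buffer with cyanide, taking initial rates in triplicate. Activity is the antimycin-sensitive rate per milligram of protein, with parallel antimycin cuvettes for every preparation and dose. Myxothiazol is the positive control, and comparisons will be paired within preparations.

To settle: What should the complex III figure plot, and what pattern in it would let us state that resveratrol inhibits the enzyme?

Resveratrol is a redox-active phenol, so it may reduce cytochrome c itself or alter the chemical reaction between decylubiquinol and cytochrome c. Either would change the slope at 550 nm without involving complex III, and could mask inhibition if we subtracted a single vehicle blank from every dose. Our design already handles this, because each preparation and dose has its own antimycin cuvette containing the same resveratrol. The chemical rate should appear in both cuvettes and cancel. That correction could falter if the side reaction consumed much of the substrate, but taking initial rates limits the risk.

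Optical interference is unlikely, since resveratrol absorbs in the ultraviolet, far from 550 nm, and a constant offset would not change a slope. Its possible effects elsewhere in the mitochondrion also have little route into this measurement. Freeze-thawing removes the membrane potential, so uncoupling or ATP synthase inhibition should not matter. Supplying decylubiquinol bypasses complexes I and II, while cyanide prevents complex IV from reoxidizing the product. DMSO is constant across doses, and myxothiazol will show that we can detect inhibition. We are therefore fairly confident that the assay measures what we intend, and we should run it as written.

The figure should plot antimycin-sensitive activity, in nanomoles of cytochrome c reduced per minute per milligram, against resveratrol concentration. We should average the triplicates and show the six preparations as connected points, with the mean at each dose and myxothiazol alongside. A small companion panel should show the total and antimycin-insensitive rates that we will already have, so readers can see where any change in their difference comes from.

We can state that resveratrol inhibits complex III if the antimycin-sensitive rate falls with concentration consistently across preparations, with a paired confidence interval that excludes no change. The convincing pattern is a total rate that falls towards a steady or modestly rising background. If the difference shrinks only because the background climbs steeply while the total stays flat, we would regard the result as unresolved, since it would rest entirely on the two rates being additive. A clear decline would support direct inhibition in disrupted cortical mitochondria at the effective concentrations, without establishing that dietary resveratrol reaches those levels in the brain.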